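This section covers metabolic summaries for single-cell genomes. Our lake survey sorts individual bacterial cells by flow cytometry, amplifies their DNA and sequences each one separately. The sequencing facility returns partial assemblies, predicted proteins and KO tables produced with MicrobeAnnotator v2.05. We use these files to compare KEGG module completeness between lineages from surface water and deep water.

A summary made straight from these tables can credit cells with pathways they lack, because the annotator approves any match to a KOfam profile that has no bit score threshold.

1. Look up those KOs in the facility's KOfam release and exclude them everywhere. This is the essential step, since their hits passed no score test.
2. Readmit a hit only if it reaches the lowest score of the profile's own source sequences, because e-values alone can pass functionally different relatives. Without rescoring, record dependent modules as unassessed.
3. Keep other hits that satisfy their thresholds, which are already calibrated.
4. Revisit unannotated proteins in unfiltered searches, since uncultured lineages often score low. Collect hits at or above half the threshold with e-values up to 1e-5. Assign a KO only if no second KO qualifies, which screens out ambiguous proteins.
5. Recalculate modules using each protein's accepted hit with the lowest e-value, so that each protein contributes one KO.
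6. Review changed modules through alignments, domains and nearby genes, because rescue has only computational backing. Remaining gaps may reflect partial assemblies.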